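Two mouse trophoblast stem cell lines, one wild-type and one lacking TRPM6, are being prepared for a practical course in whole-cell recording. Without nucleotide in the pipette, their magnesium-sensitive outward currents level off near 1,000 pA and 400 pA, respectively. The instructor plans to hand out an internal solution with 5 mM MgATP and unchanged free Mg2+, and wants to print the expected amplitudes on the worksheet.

Native TRPM6 weakens MgATP inhibition only about twofold, shifting the IC50 from roughly 1.5 to 3.2 mM.

**1. Will wild-type cells still give 1,000 pA?**

No. That expectation borrows the insensitivity reported for overexpressed TRPM6/TRPM7. The native fraction remaining is 1 / (1 + ([MgATP]/3.2)^1.8), so 5 mM leaves about 300 pA.

**2. What should the knockout give?**

Its lower IC50 leaves about 10%, or 40 pA.

**3. How can the instructor preserve more current?**

Using 1 mM retains about 90% in wild-type cells. These are calculated estimates, so the instructor should try the solutions side by side before printing.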